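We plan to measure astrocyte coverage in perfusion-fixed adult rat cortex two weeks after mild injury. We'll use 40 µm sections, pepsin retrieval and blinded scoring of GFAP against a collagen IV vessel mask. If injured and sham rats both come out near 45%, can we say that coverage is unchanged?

Best answer: Your denominator depends on a reagent getting beneath the layer you're measuring, and tightly enclosed material tends to be undercounted. Coarse cellulose powders, for instance, can yield too little glucose on analysis, probably because acid soaks into them slowly.

Astrocyte wrapping might hinder your antibody likewise, although that's untested. Vessels that gained wrapping could then vanish from the mask, concealing a real increase.

So no. In rat brain, GFAP-rich segments often stain poorly for collagen IV, even in healthy animals and after pepsin. Coverage tends to read low, and not necessarily equally in both groups. Build the mask from an independent vessel label, first confirming that it runs through GFAP-dense stretches and leaves GFAP staining intact. In mice, tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area.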